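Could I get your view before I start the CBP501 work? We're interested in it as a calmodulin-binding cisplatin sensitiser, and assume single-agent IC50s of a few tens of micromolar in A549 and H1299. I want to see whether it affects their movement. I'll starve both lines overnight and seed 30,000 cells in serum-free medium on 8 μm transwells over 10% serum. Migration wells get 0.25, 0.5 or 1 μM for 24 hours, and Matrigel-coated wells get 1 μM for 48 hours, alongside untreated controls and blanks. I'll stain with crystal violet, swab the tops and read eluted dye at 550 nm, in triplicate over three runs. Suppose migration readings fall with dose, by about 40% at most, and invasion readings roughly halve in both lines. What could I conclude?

Crystal violet reports how much cell material is under the membrane, so the first thing to weigh is whether you would simply have fewer living cells. With an IC50 of 20–40 μM and a Hill slope of one, 1 μM would reduce cell number by roughly 2–5%. Even a shallow slope of 0.5 gives only about 15–20%, against your 40–50%. Starvation and the lack of serum binding could increase sensitivity, but potency would have to rise some twentyfold or more in both lines to explain the result, within exposures no longer than a usual viability assay. Slower division is similarly inadequate: there is time for at most one or two doublings, and halving the invasion signal would mean losing a whole one at a dose far below the IC50.

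The other question is whether the assay runs out of range. In a standard 24-well insert of about 0.33 cm², 30,000 cells approach a monolayer, so a fast line could crowd the underside. The serum gradient also weakens over the incubation. Both would tend to let treated cells catch up with controls, understating inhibition, and a graded dose response suggests that you still have useful range.

You could reasonably conclude that CBP501 reduces serum-directed migration dose-dependently, and reduces invasion through Matrigel, in both lines at concentrations well below those expected to be cytotoxic. Since the IC50s are assumed, a parallel viability plate at 1 μM with matching starvation and medium would document that margin, and I would expect little change. The similar sizes of the two effects mean that reduced motility could account for the invasion result without any separate effect on matrix degradation. Whether calmodulin binding is responsible would need its own experiment.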